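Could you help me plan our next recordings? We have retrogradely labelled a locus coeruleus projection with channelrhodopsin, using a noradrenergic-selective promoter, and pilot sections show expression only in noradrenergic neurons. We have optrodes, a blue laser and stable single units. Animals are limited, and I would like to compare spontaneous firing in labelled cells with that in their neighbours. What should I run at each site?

Base identification on firing rate during long pulses. Weakly expressing cells reach threshold late and irregularly, so insisting on locking to brief flashes would remove something like a third to a half of your excited units. You can accept late spikes because these neurons apparently inhibit neighbouring cells that lack opsin.

Search with light to find silent cells, then collect two minutes of baseline. Apply ten to twenty 1 s pulses near 20 mW, leaving 15–20 s for recovery. Run a paired permutation test on counts during and immediately before each pulse, using equal windows. A consistent increase at p < 0.01 with an unchanged waveform means tagged. Pilot these settings, then fix them.

Next, give twenty pulses each of 5, 20, 100 and 200 ms, 3–5 s apart, purely to describe timing. Your comparison group is the illuminated units that were unaffected or inhibited, although some may share the projection.

The case against indirect excitation rests on young rat slices, and experience across labs is mixed. Check it in your preparation by collision testing several late responders, and run opsin-free controls for light artefacts.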